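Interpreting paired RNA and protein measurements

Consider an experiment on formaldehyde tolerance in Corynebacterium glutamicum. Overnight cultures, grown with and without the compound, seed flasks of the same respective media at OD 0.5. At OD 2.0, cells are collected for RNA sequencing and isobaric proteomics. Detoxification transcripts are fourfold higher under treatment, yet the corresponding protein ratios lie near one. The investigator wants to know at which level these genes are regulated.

A ratio near one can conceal an elevated denominator. After two doublings, a quarter of the biomass is inherited, along with its stable proteins, although the mRNA has long been replaced.

Crucially, the untreated inoculum may be the richer source of detoxification enzymes. Its own metabolites can induce them overnight, while the treated culture destroys the additive and relaxes. Neither matched precultures nor a lack of general stress genes among the discordant set excludes this reversal.

Begin by assaying the enzymes in each inoculum. Then calculate:

Expected protein ratio = [fT + (1 − f)r]/[fC + (1 − f)]

Here f is starting density over harvest density, r is the mRNA ratio, taken as constant, and T and C are treated and control inoculum levels relative to steadily growing controls. If T were 1 and C were 10, fourfold induction would vanish entirely here. Isobaric labels also compress ratios, so standardize RNA and protein log ratios separately when comparing them.

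Support for this explanation is indirect, so test whether the ratios converge after extensive exponential growth. A lasting gap favors post-transcriptional regulation.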